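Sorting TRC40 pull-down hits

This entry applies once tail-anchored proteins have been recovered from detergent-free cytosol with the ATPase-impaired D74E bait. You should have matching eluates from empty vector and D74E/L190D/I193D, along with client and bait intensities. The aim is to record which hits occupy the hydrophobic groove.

1. Flag central transmembrane histidines. Golgins carrying one can stay bound to the aspartate mutant, so discarding persistent hits risks losing clients.
2. Ignore backup pathways when predicting retention, because Sec61β has them and still needs the groove.
3. Include D74E/L190K/I193K, since added charges may merely change what fits.
4. Compare client-to-bait ratios with D74E. Loss with aspartates supports ordinary groove binding, loss only with lysines suggests charge-sensitive groove binding, and retention with both suggests another mode.
5. Mutate the histidine to check its role, as the evidence covers only a few related golgins.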